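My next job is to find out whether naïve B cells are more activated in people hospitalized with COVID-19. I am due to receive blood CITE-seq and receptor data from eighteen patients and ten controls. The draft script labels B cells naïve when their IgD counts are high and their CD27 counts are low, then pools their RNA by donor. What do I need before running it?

That naïve label rests on just two sequenced antibody signals. Nearly a third of a gate like this can be memory cells, and the share can track disease. My activation signature could therefore reflect which cells got pooled. I can't borrow a correction factor, since labs disagree and fluorescence-sorted cells seem far purer.

Plotting the two markers again would only return my own definition. I'll join the heavy chains to the cell barcodes and tabulate isotype and mutations for each donor, with CD27+ memory cells as my positive control. I mustn't count every IgM cell as naïve or every lightly mutated cell as memory.

If both groups look unswitched and almost germline, the script stands. If memory-like cells are plentiful, I'll inspect the staining and then try keeping CD20-low/mid, CD24-low/mid, CD21-mid events. That helps partly in software, but it sacrifices cells and can leave the disease imbalance untouched.

Should the groups differ in memory content, I'll report intrinsic activation only if it persists in cells whose RNA, protein and receptors together support a naïve identity.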